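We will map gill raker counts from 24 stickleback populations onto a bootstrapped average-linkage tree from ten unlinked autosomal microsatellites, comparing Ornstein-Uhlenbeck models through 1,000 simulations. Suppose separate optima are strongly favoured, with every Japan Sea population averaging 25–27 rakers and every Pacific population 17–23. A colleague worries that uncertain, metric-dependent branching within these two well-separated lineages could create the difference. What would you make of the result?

Let's start with what Ornstein-Uhlenbeck comparisons were built for: species trees, where branches stay separate and their lengths represent time. We have populations that may exchange migrants, joined by clustering ten microsatellites. So our fine branching may well change with the distance metric, and some of it may not represent real splits at all.

How much does our result rely on that branching? Let's draw the two lineages and shuffle the tips within each. Every Japan Sea population still sits at 25–27, and every Pacific population at 17–23. The tree was built without the raker counts, and no such shuffle closes the gap. It can alter our estimates of the evolutionary variance and the pull towards each optimum, and hence the exact support. To erase the contrast, though, we would have to move populations between lineages, which is unlikely when those are well separated. Gene flow within a lineage likewise makes its members less independent without putting them in the wrong group.

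The method also relies on branch lengths. Microsatellite distances saturate, so we could be drawing the deep split too short, making the divergence look harder to achieve by drift. That would take substantial compression to overturn strong support, and it would leave the observed difference untouched. It bears on the explanation, as does the fact that we have just one split: a fitted optimum does not by itself demonstrate selection.

So we should accept the result as a real difference between lineages, with Japan Sea fish centred on a higher raker number and separate optima the best description among the models compared. Uncertain branching within lineages is not a plausible source of it. Refitting across the bootstrap trees and a second distance metric should show our colleague that the support moves somewhat while the conclusion holds.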